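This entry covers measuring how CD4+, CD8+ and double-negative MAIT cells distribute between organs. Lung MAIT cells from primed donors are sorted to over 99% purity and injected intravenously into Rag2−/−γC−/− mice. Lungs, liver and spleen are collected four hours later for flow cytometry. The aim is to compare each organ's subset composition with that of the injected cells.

Transfer the sorted cells without further cleanup.

1. Record input purity and subsets, because these are your baseline.
2. Omit depleting antibodies. When grafts expand for weeks, contaminating conventional T cells grow out, and a brief, early anti-CD4 plus anti-CD8 course removes them while largely preserving eventual MAIT subsets. Four hours allows no such outgrowth.
3. Gate on live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, which excludes the rare contaminants.
4. Count each subset and compare proportions directly with the input, since expansion has not yet altered them.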